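How can a tube full of paired proteins appear to contain only singles? It can happen when a bulky label is attached to reveal extra sulfur atoms. Labelling probably snaps the sulfur bridge holding each pair together, and the pieces are taken for the original contents. Any fragile molecule risks being remade by the procedure used to observe it.

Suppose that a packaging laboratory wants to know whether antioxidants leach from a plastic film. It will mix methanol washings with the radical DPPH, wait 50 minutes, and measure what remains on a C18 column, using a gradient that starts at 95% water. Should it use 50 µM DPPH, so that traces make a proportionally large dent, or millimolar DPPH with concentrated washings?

The radical is this experiment's fragile bridge, and the separation is what remakes it. The chemistry differs, but the conversion is established: water-rich gradients reduce DPPH to DPPH-H, and can wipe out a 1 mM peak. At 50 µM there would probably be nothing left to see, and an inert film might be blamed.

The millimolar option is better, and DPPH injected alone will show how much is needed. Run 0.5 to 3 mM through the intended gradient, dividing each radical peak area (517 nm) by that of DPPH-H (330 nm). Work where this ratio has stopped rising and the detector is unsaturated. Limited evidence puts the bend near 2 mM, so start at 2.5 mM and concentrate the washings accordingly.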